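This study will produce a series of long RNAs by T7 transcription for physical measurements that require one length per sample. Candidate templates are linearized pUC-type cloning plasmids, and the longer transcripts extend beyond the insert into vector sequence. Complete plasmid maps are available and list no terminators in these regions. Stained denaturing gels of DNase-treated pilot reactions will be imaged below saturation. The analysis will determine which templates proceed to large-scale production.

We will advance only templates whose transcribed region excludes the replication origin. Screening annotations for terminators is insufficient, because a pUC-type origin can itself halt roughly half of passing T7 polymerases.

For each candidate, we will compare the required length with the downstream distance from the transcription start to the first base of the origin. Designs exceeding that distance will receive additional insert DNA or be replaced by origin-free amplicons. Acceptance will require one T7 promoter and one pilot band of the intended size, since substituted DNA may introduce other stops.

Where two bands appear, we will report p = S/(S + F), with S and F being the short and full-length intensities divided by their respective lengths. Uncorrected intensities would undercount short molecules.

A product ending within the origin will be provisionally attributed to it. Confirmation will require that an upstream insertion lengthen the product correspondingly while a more distant template end does not. Evidence covers few constructs, so p will be measured separately for each origin, orientation and reaction condition.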